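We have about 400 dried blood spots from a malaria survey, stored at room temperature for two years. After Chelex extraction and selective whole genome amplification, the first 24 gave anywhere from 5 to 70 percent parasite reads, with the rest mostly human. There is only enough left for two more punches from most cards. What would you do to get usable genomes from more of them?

I'd triage by parasite DNA first, since parasitaemia probably explains most of that spread. Run parasite qPCR on the 24 existing extracts and use their read percentages to set a cutoff.

Extract one punch from each remaining card, keeping the other in reserve. Compare Tween-Chelex with a column kit on expendable spots first, and avoid vigorous mixing, because amplification needs long fragments.

Strong samples can go straight ahead. For weaker ones, pool two or three independent amplifications to even out dropout, and pilot McrBC digestion of methylated human DNA. Sequence shallowly, then repool by coverage breadth, aiming for at least half the core genome at 5x. Even 10 percent parasite reads can suffice with deeper sequencing.

For failures, use hybrid capture, or amplicons if resistance markers and relatedness would do. Meanwhile, freeze the cards with desiccant.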